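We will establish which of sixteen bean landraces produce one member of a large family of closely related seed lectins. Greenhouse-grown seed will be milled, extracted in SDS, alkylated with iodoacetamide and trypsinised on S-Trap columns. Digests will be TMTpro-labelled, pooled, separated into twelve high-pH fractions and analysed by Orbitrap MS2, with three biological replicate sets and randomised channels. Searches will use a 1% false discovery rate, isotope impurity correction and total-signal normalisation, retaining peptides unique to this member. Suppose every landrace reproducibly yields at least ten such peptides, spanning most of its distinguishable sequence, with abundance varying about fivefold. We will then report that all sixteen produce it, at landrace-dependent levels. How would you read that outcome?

Ten or more unique peptides covering most of the distinguishable sequence make a strong case that this lectin is present somewhere in the material. Chance matches are implausible at that depth, and excluding shared peptides largely removes confusion with known relatives. However, the digests are pooled before analysis, so the fragments that identify each peptide come from all sixteen landraces together. A single producer could supply every identification. The only evidence assigning a peptide to a particular landrace is its reporter ion.

In MS2 quantification, other labelled peptides within the isolation window fragment alongside the target and release their own reporters. Bean digests are rich in phaseolin and related lectins, much of which will be common to all landraces. A landrace lacking the target can therefore show signal in its channel for every target peptide. Twelve fractions reduce this interference without eliminating it. As a rough illustration, a background of one unit in every channel plus four units in the strongest producer gives a fivefold range, even if the lowest landraces make none.

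The other safeguards do not settle the matter. Impurity correction handles isotopic spillover between channels, and normalisation handles loading, but neither removes co-isolated peptides. Randomising channels excludes label-specific effects, yet the background travels with each sample and would recur in all three sets. There is also no known negative sample to show what absence looks like.

The outcome should be read as showing, with high confidence, that at least one landrace produces the lectin, probably with real differences among landraces. Reporting that all sixteen produce it carries a substantial risk of counting background as expression. Before making that claim, analyse an unlabelled, unpooled digest of each landrace by targeted parallel reaction monitoring, with blanks between injections, requiring several unique peptides with matching retention times and sequence fragments.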